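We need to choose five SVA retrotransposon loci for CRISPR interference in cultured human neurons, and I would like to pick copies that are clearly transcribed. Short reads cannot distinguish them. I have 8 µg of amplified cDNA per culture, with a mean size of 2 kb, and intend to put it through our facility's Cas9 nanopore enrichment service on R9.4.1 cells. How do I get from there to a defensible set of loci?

Your choice will rest on reads that reach locus-specific sequence, so settle the library chemistry with the facility first. A genomic workflow relies on phosphatase to suppress background, which leaves 3′ hydroxyls available. After tailing, these are thought to join one adapter strand while the motor-bearing strand stays unligated. With cDNA, you could lose upwards of half your available pores to such adapters.

The load in picomoles of ends is about three times the micrograms divided by the length in kilobases. Your 2 µg aliquot would hold 3 pmol, fifteen times as much as 30 kb DNA. Ask for this preparation:

1. Make the old ends unligatable, which is the essential change. Combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours and 75 °C for 20 minutes, then purify on beads.
2. Remove 5′ phosphates with heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C.
3. Introduce 10 pmol of guide-loaded Cas9 for 15 minutes at 37 °C.
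4. Add thermolabile protease for 10 minutes at 56 °C and inactivate for 15 minutes at 70 °C, adjusting to the enzyme. Otherwise Cas9 masks one end, leaving roughly a quarter of the yield, mostly from the PAM side.
5. Finish with dA-tailing, adapter ligation and a 0.4× bead cleanup using Short Fragment Buffer.

The approach has little validation, and none on newer chemistries, so pilot one culture. During the opening 30 minutes, continued adapter occupancy points to incomplete blocking, while mostly vacant pores point to scarce adapted target. Check that reads leave each cut in both directions. Include foreign DNA bearing a guide site and count how often it joins your cDNA, since such chimeras could suggest false loci.

Then choose five loci supported by uniquely mapping reads across cultures. If SVA transcripts are scarce in your neurons, budget for lower yield and fewer on-target reads.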